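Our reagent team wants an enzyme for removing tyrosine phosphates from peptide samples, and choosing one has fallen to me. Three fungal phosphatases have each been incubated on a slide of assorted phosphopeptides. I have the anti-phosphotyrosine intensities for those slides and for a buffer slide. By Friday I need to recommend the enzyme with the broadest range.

Counting faded spots is the standard comparison, but it could reward the stickiest protein, since bound enzyme can block antibody access. An inactive protein could even win. For each enzyme, I will therefore run an equal amount of its catalytic mutant to see whether fading needs turnover. I will also probe for enzyme left on the spots, and strip treated and buffer slides with urea before staining. Recovered signal means the phosphate was merely covered. My recommendation stays provisional until HPLC shows that a varied set of soluble hits becomes dephosphorylated product.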